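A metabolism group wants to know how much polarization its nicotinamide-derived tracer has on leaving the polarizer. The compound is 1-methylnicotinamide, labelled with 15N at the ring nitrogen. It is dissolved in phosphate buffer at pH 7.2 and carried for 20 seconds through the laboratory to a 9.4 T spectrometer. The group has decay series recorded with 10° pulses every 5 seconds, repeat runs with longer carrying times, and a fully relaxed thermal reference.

Keep the neutral buffer and apply the usual relaxation corrections. Transfer in ordinary water at pH 12–13 is needed for unmodified ring-15N nicotinamide, whose exposed ring nitrogen loses polarization within seconds at low field in neutral solution, even in D2O. Proton exchange at that nitrogen is the suspected cause. Here the nitrogen carries a methyl group, so it cannot take up a proton, and the compound survives neutral transfer.

The calculation follows the sample's history backward.

1. Each pulse of angle α leaves a fraction cos α of the longitudinal magnetization, and each interval TR leaves exp(−TR/T1). After n intervals, the signal is therefore S(n) = S(0)[cos α × exp(−TR/T1)]^n.

2. Fit an exponential to the integrals to obtain T1obs. Taking logarithms of the expression above gives 1/T1 = 1/T1obs + ln(cos α)/TR. With these settings, subtract about 0.0031 per second from the observed rate to get the high-field relaxation rate.

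3. Signal is proportional to polarization, amount of compound and sin α. Divide the first hyperpolarized integral by the thermal integral per scan, correcting for any differences in concentration, gain and flip angle. Multiply this enhancement by the thermal 15N polarization, about 3.3 × 10⁻⁶ at 9.4 T and room temperature, to obtain the arrival polarization.

4. During a journey of duration t, polarization falls as P(t) = P(0)exp(−t/T1,transfer). Plot the logarithm of arrival polarization against carrying time, using runs with matching solid-state signals. The slope is −1/T1,transfer, which need not equal the high-field value.

5. Multiply the arrival polarization of the standard run by exp(20 s/T1,transfer) to estimate the starting value. This assumes that the longer runs experienced similar fields.

Evidence on these compounds is limited, and laboratories report mixed outcomes. Check survival on your own route by confirming that the plot in step 4 is straight and falls gently.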